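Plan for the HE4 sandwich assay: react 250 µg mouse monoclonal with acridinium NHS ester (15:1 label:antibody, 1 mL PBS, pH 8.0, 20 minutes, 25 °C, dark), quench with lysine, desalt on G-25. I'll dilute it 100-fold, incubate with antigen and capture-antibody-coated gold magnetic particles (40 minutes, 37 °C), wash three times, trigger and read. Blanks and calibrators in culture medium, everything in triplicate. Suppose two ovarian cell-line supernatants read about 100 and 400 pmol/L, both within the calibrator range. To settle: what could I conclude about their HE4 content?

HE4 sandwich assays were developed mainly for serum. They rely on samples and calibrators behaving alike, and on the antigen carrying both epitopes. Your calibrators in medium cover the first point, provided the serum supplement matches, and washing removes phenol red and spent-medium components before triggering. Ovarian lines may glycosylate HE4 differently, but that would have to shift recognition about fourfold to erase your difference, which is unlikely with antibodies against the protein core.

Acridinium could attach to lysines near the binding site and weaken the tracer. However, a 15:1 input typically leaves only a few labels among roughly 80 to 90 lysines. Any lost affinity would also affect calibrators and samples alike, as would light absorbed by the particles. Serious damage would show up as a poor calibration curve.

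Because everything incubates together, a very concentrated sample could hook back into range. Your diluted tracer is roughly 10 nmol/L, about 25 times the higher reading, so with ordinary capture capacity this would require far more HE4 than you measured and is an unlikely explanation.

You could conclude that the supernatants contain about 100 and 400 pmol/L of immunoreactive HE4 against your calibrator, the second being about four times as concentrated as the first. To turn that into secretion per cell, you would also need cell numbers, medium volumes and conditioning times.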